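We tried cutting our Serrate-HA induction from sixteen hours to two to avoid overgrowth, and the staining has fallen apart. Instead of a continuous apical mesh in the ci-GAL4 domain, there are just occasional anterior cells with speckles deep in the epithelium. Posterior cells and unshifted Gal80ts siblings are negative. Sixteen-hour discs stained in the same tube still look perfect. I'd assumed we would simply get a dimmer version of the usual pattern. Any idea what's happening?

Two hours is too short for a mesh. It can give scattered positive cells among blank neighbours, probably because cells escape Gal80ts at different times. The deep speckles are most likely new Serrate in the ER around the nucleus. Your controls argue against a staining fault.

- Compare 4, 6, 8, 12 and 14 hours at 29 °C and take the shortest giving a continuous mesh. I'd bet on the longer end.
- If that still overgrows, try a 6 hour pulse, then 4 to 6 hours at 18 °C to allow delivery, though labelling may stay patchy.
- Co-stain for Calnexin, since ER puncta resemble endosomes. If speckles persist without a mesh, co-stain for Golgi and Rab7 to distinguish protein in transit from endocytosed Serrate.

Shift vials in a water bath, since food warms slowly in air, and keep a sixteen-hour positive control.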